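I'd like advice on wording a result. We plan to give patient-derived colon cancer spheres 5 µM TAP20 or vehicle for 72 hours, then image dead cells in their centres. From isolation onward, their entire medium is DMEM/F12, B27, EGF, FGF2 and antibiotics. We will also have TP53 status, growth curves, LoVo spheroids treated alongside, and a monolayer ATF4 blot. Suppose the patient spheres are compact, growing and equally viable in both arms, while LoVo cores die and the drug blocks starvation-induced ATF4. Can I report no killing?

Your medium contains no ROCK inhibitor at any stage, and that decides how to read the result. A negative is misleading when colon cancer spheres are tested only with Y-27632, because that supplement abolishes the core death TAP20 otherwise causes. Results differ between labs, so anyone using it should check their own spheres with and without it, each against its own vehicle. Yours already grow without it, and adding a supplemented arm would not help answer your question.

Go ahead as planned. Compare treated cores with vehicle cores, and show the growth curves, which establish that the culture had not stalled. The blot would show that the drug blocks the pathway, and LoVo would show that your assay detects killing. State the TP53 status without offering it as the explanation, since colon cancer lines require functional TP53 for this response but its predictive value in patient spheres isn't established.

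With the outcome you describe, report that TAP20 caused no detectable killing at 5 µM over 72 hours in this medium.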